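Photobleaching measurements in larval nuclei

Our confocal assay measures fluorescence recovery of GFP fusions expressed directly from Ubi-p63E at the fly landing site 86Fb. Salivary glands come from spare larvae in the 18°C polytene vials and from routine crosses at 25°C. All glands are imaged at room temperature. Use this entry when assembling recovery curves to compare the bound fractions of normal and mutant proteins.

1. Separate curves by rearing temperature before pooling. Unlike GAL4/UAS, Ubi-p63E can leave larvae with more protein at 18°C, and surplus protein can alter the bound fraction.
2. Blot glands from both incubators beside twofold dilutions, and compare loading-corrected signals across independent rearings. Each fusion needs testing, because the evidence covers only co-expressed MSL1 and MSL2 at 86Fb.
3. Compare variants at one rearing temperature and copy number. Sharing a microscope temperature does not erase differences in the protein accumulated during growth.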